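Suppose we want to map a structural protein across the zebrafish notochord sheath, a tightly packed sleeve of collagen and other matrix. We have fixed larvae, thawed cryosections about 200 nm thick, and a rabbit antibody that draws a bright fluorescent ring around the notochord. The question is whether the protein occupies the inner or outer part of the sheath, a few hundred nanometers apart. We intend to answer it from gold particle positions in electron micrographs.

Consider how a particle comes to be counted. A primary must bind its epitope, and gold must then reach a site it recognizes. Roughly, specific particles = bound primaries × sites per primary × fraction of sites that gold reaches and binds.

Fluorescence vouches for the first factor but says little about the last. Cross-linked matrix probably admits antibodies far more readily than 12 nm conjugates, so an ordinary gold secondary may leave the sheath nearly empty.

We therefore want an intermediate that enters as a fluorescent secondary does and supplies extra, more reachable sites. Unconjugated IgG fits. Hence we apply rabbit primary, then unconjugated goat anti-rabbit, then gold anti-goat, washing between layers. Because that gold recognizes goat IgG and sometimes bovine IgG, we block with IgG-free BSA.

The price is one antibody length, up to about 10–15 nm. Our question tolerates this, although one about positions 10–20 nm apart would not.

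This mechanism is plausible but unproven. Titrate the bridge against no-primary and no-bridge controls, and compare particles per micrometer of sheath with a two-layer section.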